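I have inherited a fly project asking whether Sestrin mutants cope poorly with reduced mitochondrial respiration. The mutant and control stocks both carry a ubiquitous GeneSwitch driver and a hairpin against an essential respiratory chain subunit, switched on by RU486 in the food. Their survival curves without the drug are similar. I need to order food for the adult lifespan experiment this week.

Ordinarily I would order our highest RU486 concentration for thorough silencing, but that could erase the difference I am after. Whatever help Sestrin gives probably requires some remaining respiration. With too little, both stocks would die on the same schedule.

So the first order will be for a pilot: control adults on our usual concentration, a quarter of it, a tenth of it and vehicle. I want the food that shortens life clearly but modestly, perhaps by 15–20%. That figure is borrowed from sparse worm evidence, so I will carry two doses forward.

Both genotypes then get those foods and vehicle, with age, sex and crowding matched. Driver-only flies will reveal effects of RU486 itself. I will compare treated survival by log-rank test and calculate each genotype's loss as 1 − (induced mean lifespan / vehicle mean lifespan), checking by qRT-PCR that silencing is comparable.

If the curves collapse together, I will use less drug before judging Sestrin irrelevant. If neither moves, I will use more.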